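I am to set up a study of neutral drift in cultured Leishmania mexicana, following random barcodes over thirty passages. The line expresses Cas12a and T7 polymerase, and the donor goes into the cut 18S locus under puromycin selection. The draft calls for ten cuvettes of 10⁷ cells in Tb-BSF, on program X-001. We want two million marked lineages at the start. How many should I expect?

The target is a count of independent events, and the draft seems to trust one improvement to deliver it. But when a yield depends on several separate gains, having one of them doesn't supply the others. Nor will growth make up the difference, since it only copies the founders that I already have.

Here I have the gain from cutting, about 25-fold, but ordinary delivery. In Tb-BSF that means one transfectant per 1,400–2,000 cells, so my 10⁸ cells should found 50,000–70,000 lineages. The flasks would fill up nicely all the same. If I assumed two million founders, I could mistake lineages that never existed for lineages lost in the first passages.

The missing gain comes from the Lonza Basic Parasite Nucleofector kit, which gives about 20-fold more with the same pulse program. Nobody could deduce that, and its cause is unknown. Together with cutting, it gives one per 70–100 cells.

I'll budget two kit cuvettes and order four. Each gets 10⁸ cells in 100 µL of kit reagent, plus 20 µL containing 10 µg of linearized donor and 10 µg of crRNA template. As the rate rests on one laboratory's work, I'll measure it by limiting dilution in a pilot, and again in the real pool before the cells multiply.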